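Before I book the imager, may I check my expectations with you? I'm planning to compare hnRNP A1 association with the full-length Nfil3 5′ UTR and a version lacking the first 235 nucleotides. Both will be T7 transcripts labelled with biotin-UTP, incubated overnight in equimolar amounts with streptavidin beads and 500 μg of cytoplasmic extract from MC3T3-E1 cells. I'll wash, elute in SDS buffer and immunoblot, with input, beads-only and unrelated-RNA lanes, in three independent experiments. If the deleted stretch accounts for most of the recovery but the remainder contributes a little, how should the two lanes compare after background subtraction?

Let's start with the label. Biotin-UTP modifies uridines throughout the RNA, and hnRNP A1 favours UAG-containing sites, so biotin or attached streptavidin could obstruct binding. With ordinary partial labelling, however, many sites remain free, and both probes face the same handicap. The longer probe carries more biotins, but a few suffice for capture, so equimolar inputs should give similar loading if the beads are in excess.

Then we have the extract, which brings nucleases along for the overnight incubation. To erase the difference, these would have to destroy the deleted stretch preferentially and almost completely. That is unlikely in the cold with RNase inhibitor, and tethering at several points helps retain nicked RNA.

The beads and the RNA itself can also collect this abundant protein nonspecifically. Your beads-only and unrelated-RNA lanes measure that, and it matters mainly for seeing the weaker band.

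We should therefore expect a strong hnRNP A1 band at roughly 34 kDa with the full-length UTR, and a much weaker one with the deletion. After subtraction, the deletion should be above zero but well below half the full-length signal, although a very small contribution may be hard to distinguish from background. You can book the imager.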